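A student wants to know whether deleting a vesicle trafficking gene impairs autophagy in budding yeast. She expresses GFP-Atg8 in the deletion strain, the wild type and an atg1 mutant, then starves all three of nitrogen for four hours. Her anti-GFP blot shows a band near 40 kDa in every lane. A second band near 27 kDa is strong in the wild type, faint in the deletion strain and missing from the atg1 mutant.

**1. When can scoring free GFP conceal an autophagy defect, and does that apply here?**

It can do so when a tandem RFP-GFP reporter loses Atg8 but keeps its fluorophores together. The product then runs near 54 kDa, and the 27 kDa position may be blank in all strains. Her fusion contains just one fluorescent protein, so the standard free GFP readout is appropriate.

**2. What should she calculate?**

She should measure both bands on an unsaturated image, subtract background, and divide the 27 kDa signal by the sum of the 27 and 40 kDa signals. The upper band is uncleaved GFP-Atg8, while the lower is the GFP left after digestion in the vacuole. Its absence from the atg1 mutant confirms that its release requires autophagy.

**3. What can she conclude?**

If independent cultures consistently give a smaller fraction than equally starved wild type, the deletion reduces autophagic processing of the reporter. The faint remaining band suggests a partial defect. The ratio does not tell her the absolute speed of degradation.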